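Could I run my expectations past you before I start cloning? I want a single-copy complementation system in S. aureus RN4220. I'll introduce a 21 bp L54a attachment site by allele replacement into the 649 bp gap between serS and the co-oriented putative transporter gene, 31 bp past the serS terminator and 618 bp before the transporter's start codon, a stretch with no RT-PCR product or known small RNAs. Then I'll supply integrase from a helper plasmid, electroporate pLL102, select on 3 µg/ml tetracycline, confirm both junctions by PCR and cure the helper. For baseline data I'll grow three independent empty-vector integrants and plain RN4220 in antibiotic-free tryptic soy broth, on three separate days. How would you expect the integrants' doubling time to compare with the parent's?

Doubling time from optical density reports how quickly biomass accumulates in exponential phase. In rich broth, it will change only if the insertion disturbs something that limits growth or imposes an appreciable burden.

The first concern is the neighbouring genes, since integration places several kilobases of plasmid between them. The important one is serS, which encodes the essential seryl-tRNA synthetase. However, the site lies beyond its terminator, leaving its promoter, coding sequence and transcript end intact. Harm would require something like strong antisense transcription from the vector, and nothing here suggests that. The transporter retains 618 bp of upstream sequence, which very probably includes its promoter and any leader, and the lack of an RT-PCR product argues against a shared transcript being interrupted. Readthrough from the vector could alter transporter expression, but even a severalfold change would be unlikely to affect growth in tryptic soy broth.

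The second concern is the cost of the vector itself. A single copy adds roughly a few tenths of a percent to the genome, and one resistance gene should cost little. Tetracycline is absent during the measurement and the helper has been cured, so neither drug stress nor helper replication contributes. Without the helper, excision should also be too rare for revertants to hide a defect. Any remaining cost is likely to be smaller than the few percent that ordinary growth curves can resolve.

The integrants should therefore double at essentially the same rate as RN4220, roughly every 25 to 35 minutes in well-aerated broth at 37 °C, with differences falling within day-to-day variation. The plan is sound as a growth baseline. Matching curves would show that integration has no appreciable growth cost in this medium, while a claim that neighbouring transcription is unchanged would need RT-qPCR of the two genes.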